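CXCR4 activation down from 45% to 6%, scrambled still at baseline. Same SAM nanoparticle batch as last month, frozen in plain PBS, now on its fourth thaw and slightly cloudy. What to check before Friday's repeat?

The particles have most likely aggregated through repeated freezing and thawing. Plain PBS offers no cryoprotection and its pH drops during freezing, so LNPs can fuse and lose RNA. The cloudiness fits, and I'd make a fresh batch for Friday, since filtering or vortexing won't reliably restore potency.

Before then, I'd check these in order.

- Measure size by DLS and encapsulation by RiboGreen, with and without Triton. Good particles are typically 60 to 120 nm, with a PDI below 0.2 and encapsulation above 80%. A clear deterioration from last month's values is enough to retire the batch.

- Check RNA integrity on a denaturing gel or fragment analyser, especially the stocks you'll reformulate from. The long dCas9 mRNA is the most vulnerable, so replace it if the full-length band has faded into a smear.

- If particles and RNA look fine, check the cells and staining. Use healthy cells at a similar passage and density, with the same serum lot, since serum affects uptake. Test the antibody on a CXCR4-positive line such as Jurkat. If your cells are adherent, detach without trypsin, which can reduce surface CXCR4 staining.

On Friday, run old and fresh particles side by side at the original dose and readout time, with scrambled and untreated controls. Add half and double doses of the fresh batch, plus a never-thawed aliquot if you have one. Recovery with fresh particles points firmly to storage. Save cells for CXCR4 qPCR in case both fail: induced mRNA would suggest a staining or receptor trafficking problem, while flat mRNA would suggest delivery or RNA quality. If you can't reformulate in time, electroporate the stock RNAs or use an mRNA transfection reagent.

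Keep the new particles at 4 °C if you'll use them within a few days. Freeze the remainder at −80 °C in single-use aliquots in Tris buffer with about 10% sucrose, and test one after thawing before relying on the rest.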